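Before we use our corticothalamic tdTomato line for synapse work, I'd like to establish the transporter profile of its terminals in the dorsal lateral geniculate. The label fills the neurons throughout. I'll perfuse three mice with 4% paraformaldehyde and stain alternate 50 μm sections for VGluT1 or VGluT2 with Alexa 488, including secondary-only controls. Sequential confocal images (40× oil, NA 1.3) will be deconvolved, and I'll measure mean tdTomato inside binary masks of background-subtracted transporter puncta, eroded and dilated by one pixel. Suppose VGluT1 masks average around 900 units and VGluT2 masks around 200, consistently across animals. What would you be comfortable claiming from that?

The signal begins as soluble tdTomato in cortical neurons and spreads into both their boutons and the axons crossing the geniculate. Fixation retains it in both places. The final number therefore reports all red fluorescence within the optical volume of a transporter punctum, whether or not it comes from that terminal.

This matters most for the 200 units. Axial resolution is roughly 0.6–1 μm, and corticothalamic fibres run densely around the VGluT2-positive retinal terminals. Neighbouring fluorescence, autofluorescence and detector offset can readily supply a signal of that size, even after deconvolution, so it is not evidence of coexpression. Small VGluT1 masks admit more neighbouring light than large retinal ones, but for that to explain a 4.5-fold difference, unlabelled VGluT1 boutons would have to be consistently wrapped in bright axons. That is unlikely where cortex is the main source of VGluT1 terminals.

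Some terminals are also left behind during staining and masking. Antibodies may reach the middle of a 50 μm section poorly, and erosion permanently removes the smallest puncta. Because the masks come from the transporter channel, these terminals simply go unsampled and are not scored as negative. With both stains imaged at comparable, well-labelled depths, this favours larger boutons but is unlikely to create the contrast.

The comfortable claim is that tdTomato is strongly enriched at VGluT1-positive puncta relative to VGluT2-positive puncta, as expected for predominantly VGluT1-expressing corticothalamic terminals with little labelling of retinal input. That supports using the line for synapse work. The means do not give the percentage of labelled terminals carrying each transporter, or exclude a small VGluT2-positive minority. Either of those claims would require scoring individual boutons.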